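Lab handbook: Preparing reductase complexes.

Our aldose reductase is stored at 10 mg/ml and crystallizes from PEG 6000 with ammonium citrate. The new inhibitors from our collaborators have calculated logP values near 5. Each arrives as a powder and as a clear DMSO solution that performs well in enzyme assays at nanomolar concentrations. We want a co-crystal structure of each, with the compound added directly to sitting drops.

These greasy compounds were assayed at nanomolar levels, but the drops demand nearly millimolar. Diluted DMSO may not hold that much, and the resulting precipitate can stop crystals from growing.

1. Prepare a second stock from powder, at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. The surfactant probably carries the inhibitor in micelles once diluted.
2. Add 0.2 µl to 1 µl enzyme plus 1 µl reservoir, and seal. This supplies about 0.9 mM inhibitor, a nominal excess over enzyme.
3. Repeat with the DMSO solution, because the alternative is thinly supported and may not suit our protein.
4. Include drops lacking enzyme and drops lacking inhibitor for each solvent. The former reveal compound insolubility, and the latter reveal protein intolerance.
5. Where DMSO gives heavy precipitate, switch vehicles before cutting the dose, since less inhibitor can leave sites empty. Where it yields the complex, keep it.
6. Inspect an omit map, because the enzyme can crystallize unbound.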